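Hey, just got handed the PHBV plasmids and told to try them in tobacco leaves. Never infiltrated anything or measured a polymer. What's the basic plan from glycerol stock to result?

You'll deliver the genes with Agrobacterium, then measure polymer by GC, allowing two to three weeks. Use four- to five-week-old Nicotiana benthamiana.

- Check the stock's host. If it's E. coli, miniprep and transform Agrobacterium GV3101.
- Streak on selective plates at 28°C for two days, then grow overnight cultures.
- Resuspend in 10 mM MES (pH 5.6), 10 mM magnesium chloride and 150 µM acetosyringone. Mix strains, including P19, at OD600 0.2 each and rest for two hours.
- Infiltrate leaf undersides with a needleless syringe, including empty-vector controls. Practise with water first.
- Mark the patches, harvest after five to seven days and freeze-dry. If your enzymes are cytosolic (check the maps), also re-infiltrate some patches on day 5 and harvest those on day 13. Cytosolic PHB accumulates slowly, and PHBV may too.
- Submit about 20 mg for acid methanolysis and GC-MS against a PHBV standard, which reveals both monomers.

Sow plants and book the GC now.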